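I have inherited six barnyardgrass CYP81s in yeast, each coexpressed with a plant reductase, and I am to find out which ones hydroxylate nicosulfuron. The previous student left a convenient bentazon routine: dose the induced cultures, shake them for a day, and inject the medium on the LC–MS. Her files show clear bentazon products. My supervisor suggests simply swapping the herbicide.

That swap could hide active enzymes. Yeast that converts bentazon can give no detectable nicosulfuron product even though its microsomes do, perhaps because uptake is poor. I'll therefore start with microsomes, 200 µM nicosulfuron and 1 mM NADPH, allowing 20 minutes at 28 °C, or up to 120 for weak activity. Maize CYP81A9 must convert nicosulfuron alongside them before I trust any blank, and hits must exceed empty-vector and no-NADPH backgrounds. If we later try substrates unvalidated in microsomes, such as pinoxaden, I'll follow negatives with 24-hour feeding against empty-vector cultures, since the failure can run the other way.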